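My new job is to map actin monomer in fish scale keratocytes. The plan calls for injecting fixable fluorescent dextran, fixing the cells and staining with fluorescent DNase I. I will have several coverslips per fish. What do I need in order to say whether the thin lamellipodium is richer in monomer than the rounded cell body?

Dividing by dextran only handles thickness. In cultured Aplysia growth cones, live extraction removes most peripheral staining but less central staining. If keratocytes behave likewise, I could overestimate soluble monomer in the body.

So I'll fix one coverslip first and give its living sister 3–5 minutes in 1% Triton stabilizing buffer, adjusted to fish osmolarity, before fixing. With staining and imaging matched and background subtracted, I'll divide extracted by fixed-first means regionally. Small or equal fractions let me keep DNase I/dextran. Otherwise, I'll report them and check longer extraction and mitochondrial overlap before correcting.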